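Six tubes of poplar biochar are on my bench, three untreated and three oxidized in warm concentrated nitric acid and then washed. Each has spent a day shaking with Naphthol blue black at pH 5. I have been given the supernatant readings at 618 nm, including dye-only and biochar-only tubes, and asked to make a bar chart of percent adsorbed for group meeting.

A quick chart could count dissolved dye as adsorbed. Despite washing, nitric-oxidized biochar can shed material that apparently binds dye and shifts its peak roughly 35 nm redward. Subtracting the biochar-only tube cannot reverse that.

I'll record whole spectra first, checking blank-corrected peak position and shape against dye alone, and confirm that dye spiked into solid-free leachate responds normally. Only then will I plot 100 × (1 − residual concentration/control concentration). Any shifted sample gets no bar, just a note describing the interference and saying this assay cannot quantify its adsorption.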